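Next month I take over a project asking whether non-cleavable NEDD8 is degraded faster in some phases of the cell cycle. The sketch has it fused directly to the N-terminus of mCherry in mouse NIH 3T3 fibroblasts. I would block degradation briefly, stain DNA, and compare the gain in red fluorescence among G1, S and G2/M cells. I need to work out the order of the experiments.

Everything rests on red fluorescence tracking protein. In mouse EL4 cells, non-cleavable NEDD8 attached directly to GFP is about fivefold too dim for the protein that accumulates, and even a doubling can escape flow. With another fluorophore and another cell line, that is a reason for me to test. If it carries over, I could mistake a phase with active degradation for one with none.

1. I will build the reporter with SIINFEKL between NEDD8 and mCherry. For GFP in EL4, this spacer gives a much stronger response to inhibited ubiquitination without sacrificing rapid turnover. For mCherry, it is a sensible first try. I'll note on the plasmid map that it is an ovalbumin T-cell epitope.

2. I will set up a reference in the same fibroblasts. It must be a destabilized protein known to fluoresce and to require ubiquitination for degradation. It should use mCherry too, so that the signals are comparable.

3. I will treat both lines for 3 h with 10 µM MLN7243 or with DMSO.

4. I will divide each harvest, running one part on the cytometer at fixed settings and the other on an mCherry blot. A lysate dilution series will confirm the linear range, and I'll quantify intact fusion separately from smaller products.

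5. For each line, I will subtract the DMSO values and divide the fluorescence gain by the protein gain. This is the number that decides the readout.

6. If intact fusion accumulates and its ratio resembles the reference's, I can use flow. If the ratio is severalfold lower, or most of the reporter is cleaved, I'll blot sorted cell-cycle fractions while redesigning the junction. That costs single-cell detail but catches the accumulation.

7. Even after a pass, I will sort and blot any phase that shows no fluorescence response.

Cloning and calibration go first, and I'll book the cell-cycle runs once I have the two ratios.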